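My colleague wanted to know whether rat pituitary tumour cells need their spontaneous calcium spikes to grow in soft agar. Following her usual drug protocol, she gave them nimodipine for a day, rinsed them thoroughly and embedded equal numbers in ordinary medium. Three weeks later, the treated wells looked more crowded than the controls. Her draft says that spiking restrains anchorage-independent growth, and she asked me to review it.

I told her that the draft's conclusion does not follow, since the colonies grew with the drug gone. Excitable cells can adapt to a day of silence by becoming easier to excite. Rinsing may therefore have sent them into the agar more active than the controls.

The essential repair is to keep nimodipine in both the agar and the feeding medium for all three weeks, at a concentration verified to stop spiking. She should run vehicle and her original schedule alongside, and treat a non-excitable line identically to expose unrelated toxicity. Colonies should remain the endpoint, as a quick viability test can miss the effect.

I also suggested blotting for phospho-CREB at baseline, under the drug and at several times after rinsing, with calcium imaging to confirm any overshoot. The evidence for this reversal comes from sodium channel block in lung cancer cells, so her system needs its own check.

If continuous block reduces colonies only in the spiking cells, she should write that activity supports growth, even if the rinsed wells are again the fullest.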